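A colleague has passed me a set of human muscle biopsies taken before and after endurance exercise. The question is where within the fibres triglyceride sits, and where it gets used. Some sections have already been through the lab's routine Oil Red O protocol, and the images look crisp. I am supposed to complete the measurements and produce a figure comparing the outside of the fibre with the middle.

My first decision is the dye, because it can determine the answer. Oil Red O makes storage look more peripheral and may show loss only at the outside when BODIPY 493/503 shows it in the middle too. Crisp images and a small P value would tell me nothing about a bias present on every slide.

So I will build the figure from new sections. Each before-and-after pair goes on one slide for fixation, fibre-type and laminin labelling, and 20 minutes of BODIPY in the dark. I should book the microscope for the next day at the latest, since droplet counts can drift down. Holding thresholds constant, I will work out 100 × stained area / region area centrally and in 2 and 5 µm bands, add droplet size and density, and test region by time.

Support for BODIPY comes from little data, so a surprising pattern deserves electron microscopy. If restaining proves impossible, I will describe staining changes, say that central loss may have been missed, and make no claim of preferential peripheral use.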